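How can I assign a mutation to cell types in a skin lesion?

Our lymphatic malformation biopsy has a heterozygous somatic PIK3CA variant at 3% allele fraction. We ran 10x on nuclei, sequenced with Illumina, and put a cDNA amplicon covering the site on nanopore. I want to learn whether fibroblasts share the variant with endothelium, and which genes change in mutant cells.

Build two call sets, because barcode matching plus consensus can produce enough false mutants to implicate fibroblasts wrongly. Alongside those permissive calls, make strict ones from molecules whose barcode and UMI Illumina also assigned to PIK3CA. Expect roughly 3% to 6% mutant overall, capture permitting.

Let strict calls identify carrier types. Use the more numerous permissive calls only for expression within them, cross-checking directions against strict results.

If an unexpected lineage stays positive, examine its DNA before deleting it. The same applies to microglia in cortical dysplasia, where labs still disagree about carriage.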